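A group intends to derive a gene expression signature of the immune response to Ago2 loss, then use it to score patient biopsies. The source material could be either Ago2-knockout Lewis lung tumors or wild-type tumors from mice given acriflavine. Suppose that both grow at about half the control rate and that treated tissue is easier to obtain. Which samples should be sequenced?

Most people would sequence the treated tumors, trusting the matching growth. That risks a signature pointing the wrong way. In this model, acriflavine passes knockout and rescue controls yet reduces leukocyte infiltration, which deletion increases. Unlike deletion, it also works without adaptive immunity.

Reports from different labs are mixed, so check before sequencing. Count CD45+ cells per milligram in control, treated and knockout tumors on matching days, and see whether each growth benefit survives in Rag2-deficient mice. If drug and deletion disagree on either test, build the signature from knockout tissue.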